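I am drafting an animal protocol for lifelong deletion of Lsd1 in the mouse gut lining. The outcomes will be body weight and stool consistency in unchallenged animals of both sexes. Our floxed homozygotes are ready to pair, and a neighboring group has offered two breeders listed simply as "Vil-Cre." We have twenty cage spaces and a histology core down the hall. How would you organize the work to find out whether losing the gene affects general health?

A knockout's weight and stool reflect its whole intestine, including any crypts that Cre missed. With Villin-Cre JAX 021504, complete Lsd1 deletion impairs weight gain from 2-4 weeks and gives most mice diarrhea by 12 weeks. The constitutive Robine line can miss 10-40% of the epithelium, and those mice look well. Compensation by the spared crypts is the likely reason, though background or housing could also explain it. Accepting unidentified breeders therefore risks a false negative.

1. Get the stock number or allele before pairing anything. JAX 021504 is a workable choice for your aim.
2. Stain small intestine and colon for LSD1, with Cre-negative littermates for comparison, and search along the sections for positive crypts. A deletion PCR cannot establish completeness.
3. Labs get differing results, so if the offered line is a different one, raise a small cohort with each driver at the same time. Include littermate controls, and follow weight and stool over weeks 2-12. A deficit with only one means the choice matters in your colony.

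Give the remaining cages to a driver whose sections show complete loss.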